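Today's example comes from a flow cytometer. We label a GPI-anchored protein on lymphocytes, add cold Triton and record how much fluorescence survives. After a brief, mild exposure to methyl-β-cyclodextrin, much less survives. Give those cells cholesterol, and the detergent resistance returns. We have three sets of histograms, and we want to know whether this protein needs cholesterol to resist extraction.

First ask what left the cells. Mild cyclodextrin can displace proteins while phosphatidylcholine and sphingolipids fall and bulk cholesterol looks unchanged. Added cholesterol can still rescue, perhaps by restoring order, so neither rescue nor a cholesterol assay alone identifies the loss. Measure all three classes per milligram of protein in detergent-free membranes from every condition, and calculate 1 − treated/vehicle. If other lipids fall, say "cyclodextrin-sensitive and reversed by cholesterol loading." Laboratories disagree about which lipids go, so check your own lymphocytes.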